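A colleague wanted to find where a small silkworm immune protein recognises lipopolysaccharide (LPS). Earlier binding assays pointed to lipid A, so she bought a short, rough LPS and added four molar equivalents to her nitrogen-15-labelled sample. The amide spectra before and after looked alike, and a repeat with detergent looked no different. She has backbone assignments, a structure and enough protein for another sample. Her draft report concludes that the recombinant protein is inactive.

The conclusion is premature, and she should first repeat the experiment with smooth LPS. Peak movement depends on the ligand that the protein can reach. Rough LPS disperses so poorly that four nominal equivalents may leave nearly every site empty, and detergent does not reliably help. The long hydrophilic O-antigen of smooth LPS improves dispersal even if her protein touches only lipid A.

I recommend the following repeat.

1. Obtain smooth LPS purified of protein, nucleic acid and capsular polysaccharide. Work in mg/mL, since its chains vary in length.
2. Match protein and ligand in detergent-free buffer and record a reference. If the protein tolerates it, try 50 mM phosphate, pH 8, with 150 mM NaCl at 25 °C. Should it form dimers or larger assemblies, consider deuteration, TROSY and methyl labelling.
3. Add 0.1 mg/mL LPS. At this and every later point, divide each peak's intensity by its reference value. Whole domains can fade at 0.2–0.5 mg/mL, probably by attaching to slowly tumbling micelles. That identifies only a binding domain, and lowering the dose may not recover shifts.
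4. If intensities hold, proceed to about 0.8 mg/mL, or towards 2 mg/mL if movement is slight.
5. Calculate √(ΔδH² + (0.14ΔδN)²) for each amide and flag values above twice the standard deviation of the shifts. The threshold may be just 0.02 ppm. List vanished peaks separately.
6. Look for a cluster on the structure, including across any subunit interfaces. If carbon-13-labelled LPS is available, add unlabelled protein to it. A new upfield acyl methyl signal with unchanged O-antigen signals supports lipid A binding.

She should expect no saturation and should not fit a Kd to total LPS. A cluster would locate a region without fixing a pose. Support for this approach comes from one bacterial transport system and one laboratory-purified serotype, so she should test her batch alongside a known binder if possible.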